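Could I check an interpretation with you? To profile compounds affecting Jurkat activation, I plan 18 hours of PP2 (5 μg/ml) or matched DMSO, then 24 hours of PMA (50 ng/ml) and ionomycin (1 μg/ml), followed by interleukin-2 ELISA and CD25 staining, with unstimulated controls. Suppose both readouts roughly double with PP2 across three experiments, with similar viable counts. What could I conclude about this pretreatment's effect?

Let's start with the dose. PP2 is about 302 g/mol, so we have roughly 17 μM, against nanomolar potency on purified Src-family kinases and low-micromolar potency in cells. Lck should be largely inhibited, and other kinases plausibly are too. Off-target action could explain the whole increase, but that would change the mechanism we assign while leaving it an effect of PP2, which is what we're profiling.

Next we set that inhibition beside the stimulus. Roughly 80 nM PMA and 1.4 μM ionomycin strongly drive PKC and calcium signaling downstream of Lck, so enhancement is no contradiction. Could the response saturate over 24 hours? A ceiling would tend to compress a difference, and we still see twofold. Cell number would need to roughly double to explain the interleukin-2, yet viable counts are similar, and CD25, measured per cell, agrees.

We can conclude that this PP2 pretreatment enhances PMA/ionomycin-induced Jurkat activation about twofold over vehicle on both readouts, with the unstimulated controls showing whether the baseline also rises. We can't yet attribute that to Src-family inhibition or extend it to stimulation through the T-cell receptor.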